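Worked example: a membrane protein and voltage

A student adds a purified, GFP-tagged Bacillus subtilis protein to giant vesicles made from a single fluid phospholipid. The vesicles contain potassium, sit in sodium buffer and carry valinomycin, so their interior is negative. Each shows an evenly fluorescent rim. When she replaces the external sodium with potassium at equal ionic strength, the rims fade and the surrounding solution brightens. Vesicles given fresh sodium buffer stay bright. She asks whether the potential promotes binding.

Rim fluorescence arises when protein accumulates on the bilayer above its concentration in solution. Equalizing potassium removes the voltage, so a protein whose binding depends on that voltage leaves the rim.

In living B. subtilis, depolarization has a second effect. It clusters MreB, which is thought to gather fluid membrane domains into patches. A resident of those domains, such as MurG, then forms large foci beside surviving small ones without detaching. Cellular images therefore require separate scoring of large foci, small foci and cytosolic signal.

These vesicles contain one fluid lipid and no MreB, so there are no such domains to gather. The straightforward reading applies, and fading indicates reduced binding.

Measure the rim intensity above the adjacent solution for each vesicle, and divide the value after the exchange by the value before it. Compare this ratio with that of the sodium control, which accounts for bleaching and handling. A lower ratio in potassium supports the student's conclusion that the potential promotes binding to this bilayer.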